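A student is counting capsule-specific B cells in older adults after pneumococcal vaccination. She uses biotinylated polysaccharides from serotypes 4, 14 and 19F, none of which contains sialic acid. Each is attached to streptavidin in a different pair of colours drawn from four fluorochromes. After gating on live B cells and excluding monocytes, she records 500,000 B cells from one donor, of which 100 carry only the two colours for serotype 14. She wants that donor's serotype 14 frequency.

**1. When can a B cell bind both colours of a capsule probe without being specific for it?**

This can happen when the capsule is sialylated, as in group B Streptococcus. Siglec receptors on some B cells appear to bind the sugar itself, so dump channels, streptavidin decoys and dual labelling all let those cells through. Such probes call for pre-blocking with 10 µg/mL anti-Siglec-9.

**2. Does the student need to repeat her staining with that block?**

No, because her three polysaccharides lack the sialic acid that Siglecs recognise. Ordinary staining, with probes at about 5 µg/mL, is appropriate. Her rule of accepting cells with the assigned pair and no other probe colour is also correct.

**3. What should she report?**

The frequency is 100 divided by 500,000, which is 0.02%, or 20 per 100,000 B cells. Four fluorochromes provide six pairs, so she has three unused pairs from which to estimate background and her detection limit. Provided her count clearly exceeds that limit, she can report it as it stands.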